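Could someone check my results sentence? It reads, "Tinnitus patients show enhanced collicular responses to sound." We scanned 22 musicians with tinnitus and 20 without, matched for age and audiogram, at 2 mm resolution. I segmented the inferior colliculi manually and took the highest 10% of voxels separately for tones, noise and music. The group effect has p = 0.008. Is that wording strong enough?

**Best answer:** At 2 mm, a template colliculus contains only about 30 voxels, so its top tenth is about three. A slightly wider manual border could replace all of them, perhaps with vessels or adjacent tissue. Outlining can affect patients more than controls, and neither matching nor your p-value excludes that. The enhancement could disappear with a template and fixed voxels.

Keep your original analysis on record, and do the following:

1. Make an atlas mask alongside manual masks drawn blind to diagnosis. This choice appears to matter most.
2. In each, take the top 10% by each sound's t-statistic, the top 10% by one omnibus F-test, and the whole mask.
3. Calculate 100 × mean coefficient / mean baseline in those voxels.
4. Report group means, differences and confidence intervals under an unchanged model.
5. Test manual-minus-atlas amplitudes between groups, because lost significance alone establishes no interaction.

If results diverge, inspect mask volumes, registration, temporal signal-to-noise and voxel locations. The evidence is slim, and templates can miss peaks too. Keep your sentence if direction and rough size survive both outlines. Otherwise, say that the result depends on the method.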